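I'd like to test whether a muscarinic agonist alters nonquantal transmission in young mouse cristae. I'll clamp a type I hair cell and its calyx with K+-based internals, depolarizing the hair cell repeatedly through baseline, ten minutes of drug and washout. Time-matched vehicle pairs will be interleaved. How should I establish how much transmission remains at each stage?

Ordinary rundown is the obvious concern, and your vehicle pairs cover it. But you're also relying on an electrode next to the target cell staying attached throughout. If it comes loose, it can stimulate that target directly, so the signal continues while its source changes.

Should your hair cell seal fail during perfusion, depolarizations would probably eject K+ onto the calyx. The graded, time-locked, fast-plus-slow current that follows seal loss could pass for drug resistance, or for recovery on washout.

Establish at every stage that you still have a hair cell. In each block's unsubtracted records, demand membrane capacity transients with ±10 mV steps around −100 mV, plus nonlinear activation and tails with larger steps. Then inspect the calyx for two warning signs: mirror-image jumps at onset and offset, and a slow time constant within about 10% of its response to a direct +10 mV step. Trust the presynaptic evidence most, and calculate remaining transmission only from blocks that pass.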